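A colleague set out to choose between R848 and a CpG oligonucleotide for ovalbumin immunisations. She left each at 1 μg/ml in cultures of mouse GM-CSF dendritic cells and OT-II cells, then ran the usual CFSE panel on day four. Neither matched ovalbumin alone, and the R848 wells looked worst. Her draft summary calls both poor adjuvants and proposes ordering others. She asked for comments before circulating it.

The conclusion is premature. In this system, both ligands trigger enough nitric oxide and prostaglandin E2 to conceal their stimulatory effects, and replacements could do the same.

She should repeat the culture with 40 μM L-NMMA crossed with 10 μM indomethacin, giving neither, each alone, and both from the outset. Testing only L-NMMA would probably reinforce her mistake, since proliferation stays low while cyclooxygenase keeps supplying PGE2. Each treatment needs a matched ovalbumin-only denominator, because that response also rises. She should add a dead-cell stain, antigen-free wells, a Griess assay and a PGE2 ELISA.

Her original data remain useful as a measure of suppression and belong beside the rescued values. Should R848 move into first place with both drugs, that would not establish it as the better adjuvant. If CpG suppresses less and induces less of both mediators, it could still win in animals. This predictor is far from established, so the summary should withhold a choice until she has compared expansion roughly eleven days after immunising mice.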